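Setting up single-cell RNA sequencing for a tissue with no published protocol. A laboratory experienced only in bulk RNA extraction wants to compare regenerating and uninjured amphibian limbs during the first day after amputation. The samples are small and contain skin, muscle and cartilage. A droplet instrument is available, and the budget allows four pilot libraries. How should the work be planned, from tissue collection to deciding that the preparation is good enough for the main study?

Optimise dissociation before making libraries, because digestion induces the same early genes as amputation.

1. Pool matched 1 to 2 mm slices from several limbs per condition, freezing some undigested for bulk RNA.
2. Mince in 0.7× PBS to suit amphibian osmolarity. Try Liberase (about 100 µg/ml) with DNase and calcium for 30 to 60 minutes at room temperature, against cold protease.
3. Strain at 70 µm, check cell size against chip limits, and compare fos, jun and hsp70 with undigested tissue by qPCR. Cold digestion may also induce stress genes, so agreement between methods doesn't rule out an artefact.
4. Sequence injured and uninjured limbs with each method, substituting nuclei for the weaker one if myofibres or cartilage matter.
5. Proceed when cell preparations repeatedly exceed 85% viability, expected lineages appear, and uninjured controls show little stress relative to undigested tissue.

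Budget at least three independent pools per condition for the main study.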